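Can a damaged delivery system still deliver on time? In yeast, the carrier Pex7 brings proteins into peroxisomes, and cells have far more than they need. A transport mutant can therefore look healthy until the carrier is cut about tenfold, a shortage that normal cells tolerate. In general, a surplus of one component can cover for a serious fault elsewhere.

**Exercise**

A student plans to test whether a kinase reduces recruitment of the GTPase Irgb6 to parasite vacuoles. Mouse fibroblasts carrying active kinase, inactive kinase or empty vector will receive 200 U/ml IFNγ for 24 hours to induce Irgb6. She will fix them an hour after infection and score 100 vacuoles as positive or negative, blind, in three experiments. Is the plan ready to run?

**Solution**

She is looking for a partial defect while supplying one component lavishly, which can keep an output steady despite interference. Irgb6 corresponds to Pex7, although here excess is only the probable explanation for masking. Her scoring adds a further difficulty, because a vacuole can lose most of its coat and remain positive. Both choices favour a false verdict of "no effect".

The plan needs revising, since strong induction can conceal inhibition and percentages can conceal thinner coats. She can reduce the supply simply by giving less cytokine. She should titrate IFNγ in control cells, then compare all three lines near the threshold for loading, starting around 0.3 U/ml and retaining 200 U/ml alongside. After confirming similar Irgb6 expression, she should select 20–40 vacuoles per condition per experiment by phase contrast, and report their background-subtracted intensities beside the positive fraction.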